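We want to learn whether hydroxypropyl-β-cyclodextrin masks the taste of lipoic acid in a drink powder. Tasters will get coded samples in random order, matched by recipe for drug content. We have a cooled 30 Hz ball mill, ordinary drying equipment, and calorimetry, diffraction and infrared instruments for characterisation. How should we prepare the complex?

Taster bias is the familiar concern, and your coding and randomisation address it.

Look instead at how you would recognise success. Your instruments all react to crystals disappearing, and tests sharing a weakness cannot vouch for each other. Several proteins released from one kind of tether could all suggest slow cellular export when only the release was slow. Likewise, a drug-depleted powder could pass all your checks, and its milder taste would be credited to masking.

Brief, cooled milling can lose about 40% of lipoic acid, probably through local heat and shear, though evidence is limited. I would dissolve 1 g of solids per 50 mL of water at 40 °C, cyclodextrin first, and spray-dry or freeze-dry it. Assay intact drug by HPLC beside an unprocessed mixture, choose the route by recovery, and match the tasting samples by measured content.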